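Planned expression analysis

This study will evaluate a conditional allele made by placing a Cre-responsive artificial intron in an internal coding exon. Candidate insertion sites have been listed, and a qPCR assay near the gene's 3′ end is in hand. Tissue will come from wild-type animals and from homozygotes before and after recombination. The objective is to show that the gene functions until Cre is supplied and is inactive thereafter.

Our primary endpoint will be the junction between the split exon's downstream portion and the following exon. The artificial donor can skip that portion, partially before Cre and almost completely afterwards, in transcripts that the 3′ assay still detects. We will express both assays as 100 × 2^(−ΔΔCt) percent of wild type and treat a lower primary value as support for skipping. We will select a site where skipping causes a frameshift and an early stop. Direct testing is necessary because outcomes differ between alleles and no general rate is known.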